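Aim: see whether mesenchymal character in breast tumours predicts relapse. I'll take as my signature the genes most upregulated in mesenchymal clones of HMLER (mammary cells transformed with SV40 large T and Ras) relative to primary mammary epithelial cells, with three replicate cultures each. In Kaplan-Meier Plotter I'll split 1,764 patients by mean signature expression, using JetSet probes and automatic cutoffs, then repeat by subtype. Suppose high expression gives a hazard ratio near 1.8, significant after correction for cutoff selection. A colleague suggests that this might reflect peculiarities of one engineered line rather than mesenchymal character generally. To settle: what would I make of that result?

The comparison changes two things at once: mesenchymal state and transformation. Large T disables Rb and p53, releasing E2F targets, so against primary cells my list could include many proliferation genes. Those predict breast cancer relapse on their own, especially in ER-positive disease, and could readily give a hazard ratio of 1.8. Neither cutoff correction nor splitting by subtype removes that effect.

I should rebuild the signature from mesenchymal versus epithelial HMLER clones, adjust for proliferation, and check an independently derived mesenchymal signature. My colleague's concern holds. The result would show that this gene list is associated with relapse, but I could not yet attribute that to mesenchymal character.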